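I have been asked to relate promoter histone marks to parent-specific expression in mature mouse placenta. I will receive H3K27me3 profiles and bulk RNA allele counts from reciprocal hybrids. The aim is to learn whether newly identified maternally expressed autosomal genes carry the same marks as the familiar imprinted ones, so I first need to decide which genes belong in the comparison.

These counts come from fetal tissue ground up with the mother's cells, which supply only her alleles in either cross. Even after correction against bulk maternal tissue, some genes expressed by her cells near invasive trophoblast stay strongly maternal, probably through contamination. If such a gene lacked the usual marks, I could mistake her RNA for a new imprinting mechanism. Some may be real, but admitting one requires bias in fetal transcripts, which I could seek in purified trophoblast. I will report novel maternal autosomal candidates as unresolved and compare marks at validated genes.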